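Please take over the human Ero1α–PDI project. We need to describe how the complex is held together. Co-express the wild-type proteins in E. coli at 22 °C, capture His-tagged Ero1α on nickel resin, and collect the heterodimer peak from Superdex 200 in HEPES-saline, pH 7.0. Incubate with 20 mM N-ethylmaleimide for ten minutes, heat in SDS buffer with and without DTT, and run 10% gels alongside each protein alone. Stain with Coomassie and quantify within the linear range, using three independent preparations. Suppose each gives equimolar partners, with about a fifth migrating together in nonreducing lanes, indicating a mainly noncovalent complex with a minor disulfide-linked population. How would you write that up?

The gel reports the linkages that survive until electrophoresis, which may differ from those present in the column peak. Several simple explanations for the pattern can be set aside. The single-protein lanes help identify bands and homodimers, DTT tests whether the slow species is disulfide-linked, and linear-range staining is adequate for distinguishing a fifth from a majority. Equimolar recovery of untagged PDI through nickel capture and gel filtration supports a real association.

The uncertain step is thiol trapping. A mixed disulfide at a PDI active site uses the first cysteine of the CGHC motif, leaving the second close enough to attack the bond and release Ero1α. That resolving cysteine is relatively buried and largely protonated at pH 7.0, so N-ethylmaleimide may reach it slowly in the folded complex. Although 20 mM is ample for exposed thiols, the reagent must compete here with an intramolecular reaction. Any unblocked cysteine could break the link during incubation or as the proteins unfold in hot SDS, without added reductant.

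A largely covalent complex could therefore yield mostly separate, exactly equimolar partners. Three preparations would reproduce the same loss, and the DTT comparison would not reveal it. Noncovalent binding is also plausible, since Ero1α can dock on the hydrophobic surface of PDI's b′ domain, but these gels cannot distinguish the two explanations.

The risk of undercounting the covalent form is credible enough to withhold "mainly noncovalent", though its size is uncertain. Add one check: quench part of the fresh peak with cold trichloroacetic acid to halt exchange and unfold the proteins, then dissolve it in buffered SDS containing N-ethylmaleimide and compare it with the standard treatment. An unchanged fraction would support the proposed reading, while a marked rise would indicate loss during handling. Until then, write that the purified proteins form a 1:1 complex, of which about a fifth remains disulfide-linked after native alkylation, possibly an underestimate.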